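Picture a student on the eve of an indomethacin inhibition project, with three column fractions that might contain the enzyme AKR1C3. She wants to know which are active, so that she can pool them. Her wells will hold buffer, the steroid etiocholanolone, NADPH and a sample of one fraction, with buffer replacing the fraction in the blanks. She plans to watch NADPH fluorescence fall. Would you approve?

You may remember that this reaction gives trouble in indomethacin titrations. Some blanks lose fluorescence faster than the reactions, particularly at high doses, and you have to measure product to get the drug's potency. But look at what she is pipetting. There is no indomethacin in any well, and she is asking only whether there is activity. Fluorescence answers that question for uninhibited AKR1C3. So yes, approve it. She should read the plate, subtract the blank slopes and pool the active fractions.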